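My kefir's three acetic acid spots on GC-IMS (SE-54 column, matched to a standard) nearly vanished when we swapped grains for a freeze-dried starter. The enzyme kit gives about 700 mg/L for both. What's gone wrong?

My best bet is that those spots were mostly ethyl acetate, possibly with diacetyl as the third. On SE-54, the pair can match three acetic acid spots in both retention and drift time, though some setups separate them, so check yours. The yeasts in grains make ethyl acetate, whereas many freeze-dried starters contain little yeast. Acetic acid partitions poorly into headspace, so 700 mg/L can give little or no signal. Your standard could also have misled you if you prepared it in ethanol and formed some ester.

Run fresh aqueous standards separately, about 1 mg/L ethyl acetate, 0.1 mg/L diacetyl and 700 mg/L acetic acid at kefir pH, and compare retention and drift times for all three spots. Only relabel those that match your ester or diacetyl standard. Then adjust some grain kefir to pH 7 and run it promptly. Ester and diacetyl spots will persist, while those involving acid should disappear.

If they do disappear, compare the two kefirs' pH, since the kit measures total acetate but only undissociated acid evaporates. The new batch would need to be well above pH 5 to explain your loss, which would suggest poor fermentation. Rerunning both at pH 3 should then close the gap.

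If neither test is clear, send both for headspace GC-MS on a wax column. Meanwhile, use the enzyme results for acetic acid.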